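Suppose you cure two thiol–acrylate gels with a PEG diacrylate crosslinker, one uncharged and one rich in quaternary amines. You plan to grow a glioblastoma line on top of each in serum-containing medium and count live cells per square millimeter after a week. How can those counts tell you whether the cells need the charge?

The usual approach is to rinse, seed and divide the charged count by the uncharged count, but that ratio reflects preparation as well as formulation.

Call the rinsed counts C and U. Dialysis followed by ethanol multiplies them by factors a and b, so the ratio becomes (C/U) × (a/b). Preparation cancels only if a equals b. In fact, a is about 1 and b about 10, which brings the ratio down to about 1. The mechanism is unknown, and these values apply to one line on one gel family.

Finding your own a and b takes both gels prepared both ways. Cast them from sterile ingredients, and give half of each kind several days of water dialysis, then 1 hour in 70% ethanol. Wash all of them three times in PBS, equilibrate in medium for 1 hour at 37°C, and seed together with plastic controls. Assess live cells, dead cells and shape on days 3 and 7.

If the treated ratio stays high, report an advantage that withstands this treatment. If the uncharged gel catches up, reject the need for charge on treated gels and treat all future batches.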